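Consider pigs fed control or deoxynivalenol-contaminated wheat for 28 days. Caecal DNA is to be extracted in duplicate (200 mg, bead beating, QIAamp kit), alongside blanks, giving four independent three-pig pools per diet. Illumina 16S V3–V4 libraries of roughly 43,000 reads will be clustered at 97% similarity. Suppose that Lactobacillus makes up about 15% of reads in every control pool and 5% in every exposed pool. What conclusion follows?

Pooling makes the sample size four per diet, rather than twelve, and duplicate extractions do not add to it. Could pooling have created the difference? One unusual pig can shift its own pool, but the pools are independent and all four show the same change. Complete separation of four against four gives an exact two-sided rank-test probability of about 0.03 for this comparison.

The measurement is also well within the method's reach. The two proportions represent roughly 6,450 and 2,150 reads, far above counting noise or plausible reagent contamination in such bacteria-rich material. Clustering at 97% is adequate for a genus, and extraction and primer biases apply to both diets.

The conclusion is that 28 days on the deoxynivalenol-contaminated wheat lowered the relative abundance of caecal Lactobacillus by about two-thirds, from 15% to 5% of reads. This is a consistent threefold fall in its share of the community, and it should be reported as such, since read proportions do not measure cells per gram.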